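An electrode in a midbrain slice excites norepinephrine axons along with dopamine neurons, and both inputs activate the same receptors. Delete a release protein from the dopamine neurons alone, and the recorded current exaggerates how much of their release survives.

In blood stem cell culture, inhibitors that dampen interferon signalling can restrict growth in polyvinyl alcohol medium yet fail in albumin medium. Cytokines released there may supply the missing stimulus, though drug binding by albumin remains possible. Both cases warn that a spared input can cover for a disabled one.

**Worked case**

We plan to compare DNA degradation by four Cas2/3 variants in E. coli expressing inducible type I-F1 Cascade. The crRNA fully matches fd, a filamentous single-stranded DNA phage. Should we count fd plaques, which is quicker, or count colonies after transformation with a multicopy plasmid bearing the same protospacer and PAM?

Either count records success without identifying its source, so whatever the mutations spare can flatter them. Here Cascade binding is spared, like the norepinephrine axons. Cascade alone can suppress M13, and although that is only a suspicion for its relative fd, inactive variants might well appear normal.

Choose transformation. Binding contributes here too, but only partly, so run Cascade-only and wild-type strains beside the variants. In at least three independent experiments, divide colonies per microgram from a non-target plasmid by those from the target, and attribute only the excess over Cascade alone to Cas2/3. Use fd plaques only if you first show that protection disappears without Cas2/3.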